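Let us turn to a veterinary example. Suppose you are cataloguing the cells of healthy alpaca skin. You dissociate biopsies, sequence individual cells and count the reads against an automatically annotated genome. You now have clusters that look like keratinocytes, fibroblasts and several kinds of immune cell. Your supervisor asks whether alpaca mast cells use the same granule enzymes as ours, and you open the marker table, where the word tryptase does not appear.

A hurried answer would say that these cells do not express tryptase, and it would mistake a missing name for a missing transcript. Even searching the anonymous loci leaves a gap, because a gene can be given a valid symbol that belongs to something else. In the horse reference EquCab3.0, tryptase appears under RET, the symbol for a receptor tyrosine kinase. Whether anything similar has happened in your alpaca reference is something you must find out.

Begin by recognising the cells without the disputed marker. Joint expression of MS4A2, FCER1A, LTC4S, HPGDS and GATA2 gives you your mast cells.

Second, arrange that cluster's markers from the largest fold change downwards, and ask which names surprise you. If tryptase was counted, it should be near the top whatever it is called. In a horse you would go straight to RET, but here you keep an open mind.

Third, and this is the step that carries the argument, read the protein. Take each candidate's coding sequence from the annotation that produced your matrix, translate it and align it with the human tryptases. Length is a quick screen. Tryptase runs to about 275 residues, while a true RET, for instance, runs to about 1,100. Then look for high homology along the protein and for the three catalytic residues, histidine, aspartate and serine. You need both, because other serine proteases share that triad. The description field is no substitute, since it can be wrong too.

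Fourth, pass the symbol as it stands in your matrix to Seurat's `FeaturePlot` and `VlnPlot`. It should light up the same cells as MS4A2 and FCER1A.

Finally, if the evidence agrees, label the gene as tryptase with its annotated symbol in brackets, and correct your lookup table before converting orthologues or analysing pathways. State that the identification is indirect and does not specify TPSAB1 or TPSB2. If no candidate passes, tell your supervisor that the question remains open.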